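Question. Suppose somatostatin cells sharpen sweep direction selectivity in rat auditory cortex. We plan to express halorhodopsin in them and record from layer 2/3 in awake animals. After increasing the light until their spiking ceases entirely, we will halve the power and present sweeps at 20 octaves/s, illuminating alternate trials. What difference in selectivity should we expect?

Model answer. The preparation is driven to an extreme before it is tested. Such exposure can disable the machinery under study, so that normal function is underestimated. Large injections of barium chloride do this in muscle, killing stem cells and making their activation look slow.

Here the machinery is recurrent cortical activity, which inhibition stabilises. Selectivity should fall with light in a healthy circuit. However, strong silencing in mice can abolish sound responses and leave cortex irreversibly bursty. Halving the power would not undo that, and both trial types would be affected. We might therefore see little difference and wrongly deny these cells a role.

This remains a possibility to test in rats, since the mouse evidence is unquantified and laboratories differ. Record spontaneous and evoked activity before illumination. Approach from dim light, stopping at the first clear increase in spontaneous population firing, which indicates suppression better than power does. Interpret the result only after confirming that light-off rates, burstiness and responses are unchanged, both after calibration and at the finish.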